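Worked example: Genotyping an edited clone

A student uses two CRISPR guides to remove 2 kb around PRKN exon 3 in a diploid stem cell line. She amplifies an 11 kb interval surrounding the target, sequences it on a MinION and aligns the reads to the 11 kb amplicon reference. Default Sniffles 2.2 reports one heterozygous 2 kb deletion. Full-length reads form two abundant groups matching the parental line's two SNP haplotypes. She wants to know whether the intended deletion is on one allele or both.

The usual approach is to confirm the call in the reads and accept the genotype. Its weakness appears in whole-genome data, where Sniffles tests events over 50 kb against flanking depth and can report one deletion while dropping a larger one on the other allele. There, a lone call leaves the genotype undetermined until depth is plotted. Setting `--long-del-coverage 1.5` can recover the lost deletion, while large gains may show only in depth.

Here the reference is 11 kb long, so no deletion within it can reach the size at which that filter operates. Both parental haplotypes are also present as full-length reads, which shows that neither allele dropped out through loss of a primer site. The default settings are appropriate, and the student proceeds normally.

1. She keeps reads that contain both primer ends, because these describe the whole interval on a single molecule.

2. She views the deletion in the alignments and checks that its ends lie near the two expected cut sites. A consensus of the junction reads gives the exact breakpoints and shows whether the entire exon is gone.

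3. She sorts reads by the parental SNPs. The deletion should follow one haplotype, while the other retains the exon. The groups need not be equal, since PCR favours the shorter product, and occasional discordant reads can arise from template switching.

4. She examines the undeleted haplotype for small insertions or deletions at each cut site. These are common editing outcomes and usually fall below the size that a structural variant caller reports.

If the reads agree with the call, she records the clone as heterozygous for the intended deletion, noting that the result describes the amplified interval. Relaxing the coverage filters would change nothing here, and her question needs neither a megabase-scale depth plot nor optical mapping.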